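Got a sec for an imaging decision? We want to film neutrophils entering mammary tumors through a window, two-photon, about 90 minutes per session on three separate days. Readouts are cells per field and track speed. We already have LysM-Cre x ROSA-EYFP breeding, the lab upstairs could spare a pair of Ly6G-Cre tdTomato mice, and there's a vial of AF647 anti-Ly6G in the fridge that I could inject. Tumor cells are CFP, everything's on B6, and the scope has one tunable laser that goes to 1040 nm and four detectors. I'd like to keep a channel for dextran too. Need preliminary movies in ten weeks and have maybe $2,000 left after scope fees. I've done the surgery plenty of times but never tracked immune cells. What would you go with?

I'd use the Ly6G-Cre tdTomato mice, provided you can get animals old enough in time. The label is neutrophil-specific and needs no redosing. LysM-EYFP also marks monocytes and macrophages, which would distort counts and speeds, and it can leave most neutrophils in a mammary tumor unlabeled.

The catch is breeding, since a pair set up today gives you offspring seven weeks old at best by your deadline. Here is how I'd proceed:

1. Ask upstairs for three or four adult females instead, heterozygous for Cre because it disrupts Ly6g. If the pair is all they have, even that one female could provide pilot movies.
2. Test the optics on one animal. CFP favors about 860 nm and tdTomato about 1040 nm, so try 900 to 930 nm with FITC dextran, leaving the fourth detector for collagen second harmonic signal. If tdTomato is dim, film near 1000 nm and take CFP reference stacks before and after.
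3. Give about 100 µl of 10 mg/ml dextran intravenously, choosing 500 kDa or larger because tumor vessels leak.
4. Acquire 40 to 60 µm stacks in 4 µm steps every 30 seconds, since longer intervals make fast cells hard to link. Keep the mouse and window warm, as speed depends on temperature.
5. Correct drift and track in Fiji with TrackMate, analyzing extravascular cells separately and summarizing by mouse.

Allow at least three days after surgery, because the window itself recruits neutrophils.

If no adults are available, use your LysM-EYFP mice for the preliminary movies while the pair breeds. They excite well alongside CFP, with Texas Red dextran for vessels, but describe the cells as myeloid. Poor labeling isn't universal, so first run one tumor by flow against a Cre-negative tumor, checking both how many Ly6G-positive cells are EYFP-positive and how many EYFP-positive cells are neutrophils.

I'd save the antibody for that check or a terminal session at 2 to 3 µg intravenously, especially if EYFP misses most neutrophils. AF647 is awkward to excite alongside your other labels, and repeated dosing risks altering recruitment or depleting neutrophils. Your budget should cover dextran, windows and cage costs.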